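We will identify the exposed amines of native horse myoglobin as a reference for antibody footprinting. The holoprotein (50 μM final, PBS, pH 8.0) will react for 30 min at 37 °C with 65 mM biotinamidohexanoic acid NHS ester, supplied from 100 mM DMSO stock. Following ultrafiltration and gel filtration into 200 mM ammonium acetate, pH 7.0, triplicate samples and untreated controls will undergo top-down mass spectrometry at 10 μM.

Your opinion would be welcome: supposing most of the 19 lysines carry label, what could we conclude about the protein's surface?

I'll start with what the myoglobin meets in the tube. Getting 65 mM reagent from a 100 mM stock makes the reaction 65% DMSO by volume. A few percent would be tolerable, but at 65% and 37 °C I expect substantial unfolding and disruption of the heme pocket, perhaps with aggregation. There is about 1 mM protein amine, so the roughly 65-fold reagent excess can capture lysines as they become exposed.

Next I wonder whether the labels themselves could expel the heme. Neutralising most lysines with bulky groups could destabilise the fold and disturb contacts with the heme propionates. That would distort the map if it happened early enough to expose further sites. It is plausible, but probably secondary here, since the solvent acts from the moment of mixing. Reducing the labelling while keeping that solvent would not rescue the experiment.

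During cleanup, DMSO and reagent leave, released heme may be lost, and aggregates stay on the filter or column. Some surviving protein may refold and rebind heme in ammonium acetate, while keeping the labels it acquired when unfolded. Even a holoprotein peak in the spectrum therefore wouldn't establish native labelling, and untreated controls wouldn't reveal what happened during the reaction.

I would conclude only that those lysines react in 65% DMSO, in the fraction of protein recovered. Most myoglobin lysines are exposed anyway, so the result could look convincing without being a valid native reference. I'd repeat with water-soluble sulfo-NHS-LC-biotin, or about 1 to 2 mM of the present reagent, giving 1 to 2% DMSO. I'd then titrate dose and time down to a few labels per molecule and check the Soret band near 409 nm in the reaction mixture itself, before comparing site reactivities with and without antibody.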